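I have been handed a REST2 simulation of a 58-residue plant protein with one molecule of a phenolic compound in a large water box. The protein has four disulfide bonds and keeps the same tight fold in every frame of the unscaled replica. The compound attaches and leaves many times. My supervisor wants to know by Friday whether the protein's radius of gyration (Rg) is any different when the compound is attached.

The natural first move is to split the frames by contact and compare their mean Rg. Can the unbound frames serve as my baseline?

I would distrust them for a disordered chain. There, unbound frames can be around 1 Å more expanded than a separate ligand-free run, even when they look converged. The proposed reason is that the ligand captures compact conformations and leaves a poorly sampled, extended remainder. I would then need a matched ligand-free simulation, along with a joint map of size and helicity.

This protein, though, is cross-linked and holds one fold throughout. It has no broad mixture of compact and extended shapes for the compound to sort, and frequent exchange gives me many visits to both sets. The ordinary split will do.

I will take the unscaled replica and call a frame bound when any protein and ligand heavy atoms lie within 6 Å. Then I will calculate Rg(bound) − Rg(unbound), adding the two blocking errors in quadrature. If the difference falls within that error, I will report no detectable size change on binding.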